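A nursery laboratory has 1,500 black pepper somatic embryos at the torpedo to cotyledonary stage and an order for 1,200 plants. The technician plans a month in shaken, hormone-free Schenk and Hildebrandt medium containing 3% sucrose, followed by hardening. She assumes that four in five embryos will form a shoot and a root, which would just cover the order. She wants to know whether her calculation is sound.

Each saleable plant passes two hurdles. Of N embryos, a fraction c becomes plantlets, and a fraction s of those survives hardening. The number established is therefore P = N × c × s. Her calculation silently sets s to 1.

Any root satisfies the count behind c, whereas s reflects root quality, which is largely set by the conversion sugar. Sucrose leaves taproots weak, putting s near one half even with a charcoal rooting step. Her plan thus predicts about 1,500 × 0.8 × 0.5 = 600 plants. Perfect conversion would lift that only to 750, so survival is the term to change.

Filling the order requires c × s to reach 0.8. Glucose produces thick, branched taproots and can bring both fractions close to 1. She should replace all the conversion sucrose with 30 g/L glucose, renew the liquid at 15 days, and pot directly at about 30 days under moist clear bags.

These expectations have limited backing, and greenhouse survival may be lower. She should measure both fractions in at least three flasks per sugar, then solve N = 1,200 ÷ (c × s).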